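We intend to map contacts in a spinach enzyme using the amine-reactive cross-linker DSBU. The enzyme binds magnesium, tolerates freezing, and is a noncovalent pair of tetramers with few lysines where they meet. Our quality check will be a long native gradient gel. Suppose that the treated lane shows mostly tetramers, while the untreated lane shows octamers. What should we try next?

Best answer: Notice that your check reports only what holds together for the whole journey. Once partners are drawn away from each other they can't rejoin, so the weakest associations get undercounted. Antibody mapping by electron microscopy has a similar blind spot: some binding sites go undetected, possibly because weakly bound antibody fragments drop off during purification.

Here the journey is the gel, and the vulnerable association is between tetramers. You could conclude that the reaction destroys the octamer, and abandon usable material.

So try size-exclusion chromatography before changing the reaction. With the related reagent DSSO, a treated complex can come apart on a native gel yet remain assembled in solution, perhaps because modification loosens a contact without bridging it. That is known from very few proteins, so for DSBU it is just a possibility.

Run treated and untreated enzyme at similar concentrations in physiological buffer, on a column that resolves half and twice the octamer's mass. If they elute alike, digest the treated peak, even if it splits again on a gel. If smaller species appear, keep only cleanly resolved octamer fractions. Don't raise the dose merely because links between tetramers are scarce, since extra reagent can't bridge a contact that lacks suitable residues.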